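To measure how red light changes nitric oxide in retinal cells, experimenters read a fluorescent dye in clear buffer. With pyruvate as fuel, light raises the signal. With no fuel it does nothing detectable, possibly because the response depends on what feeds respiration.

A test of food avoidance in fly larvae has a similar weakness. Larvae abandon yeast paste containing Erwinia bacteria when it lies on nutrient agar, but remain when it lies on plain agar. The bacteria probably need fresh nutrients to make their repellent. In both cases, simplifying the surroundings conceals a real capacity.

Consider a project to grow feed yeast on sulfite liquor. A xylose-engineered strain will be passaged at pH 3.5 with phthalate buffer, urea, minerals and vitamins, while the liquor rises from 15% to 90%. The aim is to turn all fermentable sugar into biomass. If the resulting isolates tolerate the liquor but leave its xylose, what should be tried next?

These cells, too, will have known only a frugal medium, and an organism that is undersupplied can look incapable. The mineral recipe corresponds to the bare buffer or agar, and xylose use to the missing response. Because xylose is consumed after hexoses and acetate, a culture that stalls early probably never comes under selection for it. Rebuilding the pathway could mean abandoning a sound parent.

There is one important difference. An assay can simply be repeated with better nutrition, but feeding the finished isolates cannot replace selection that never occurred, and they may leave sugar even with yeast extract. The evolution itself should be rerun or branched. On the limited evidence available, give most lines 10 g/L yeast extract, restart each passage at OD600 0.1 or less, and verify xylose consumption before transferring. Some lines raised to high density this way later use xylose with only urea and minerals. Find them by screening isolates in concentrated production medium for low residual xylose and high biomass.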